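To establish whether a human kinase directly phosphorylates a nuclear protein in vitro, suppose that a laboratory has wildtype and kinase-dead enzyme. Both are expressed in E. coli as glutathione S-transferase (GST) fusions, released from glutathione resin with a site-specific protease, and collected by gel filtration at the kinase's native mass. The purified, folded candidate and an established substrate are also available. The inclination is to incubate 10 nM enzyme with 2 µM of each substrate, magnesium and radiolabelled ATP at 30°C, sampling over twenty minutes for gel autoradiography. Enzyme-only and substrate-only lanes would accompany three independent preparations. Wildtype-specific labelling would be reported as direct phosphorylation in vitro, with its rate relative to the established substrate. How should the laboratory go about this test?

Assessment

Could anything besides the human kinase put label on the candidate? I start with what leaves the bacteria. E. coli lacks the eukaryotic kinase cascades that might supply an associated partner, and a stray bacterial enzyme would have to survive affinity capture, protease release and sizing. It should then appear in the kinase-dead preparation too, so it would hardly give wildtype-specific labelling three times over. Any activity arriving with the candidate would show in the substrate-only lane.

Does purification leave the enzyme in a misleading state? GST dimerizes and could force kinase molecules together, but it is cleaved off, and collecting at native mass excludes aggregates and large chaperone complexes. The kinase might lack an activating modification normally supplied in human cells, but the established substrate would reveal an inactive preparation. The candidate is folded, so I have little reason to suspect artificially exposed sites.

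Where else could the radioactive phosphate end up? The kinase may label itself, which would also be wildtype-specific, and it might run near the candidate. However, the enzyme-only lane shows that band's position and intensity. There is also two hundred times more substrate than enzyme, so even five phosphates per kinase would equal only 2.5 percent labelling of the candidate. Noncovalently bound ATP separates away on a denaturing gel.

Would the rate comparison hold up? At one turnover per minute, 10 nM enzyme converts 0.2 µM in twenty minutes, or a tenth of the substrate. A faster enzyme would bend the curve, but the time course exposes that and identifies the early points to use. The ratio describes phosphate incorporation at this substrate concentration, and the proposed claim makes no leap to what happens in cells.

I am confident that the design supports the intended conclusion. The laboratory should go ahead as planned and report wildtype-specific labelling as direct phosphorylation in vitro, with its rate relative to the established substrate.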